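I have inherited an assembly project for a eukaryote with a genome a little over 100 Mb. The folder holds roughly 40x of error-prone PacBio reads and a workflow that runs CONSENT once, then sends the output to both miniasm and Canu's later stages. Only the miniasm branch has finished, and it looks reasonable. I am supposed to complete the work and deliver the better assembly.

My first job is to rewire the Canu branch so that it starts from raw reads and does its own correction. As written, it could return an NGA50 more than ten times lower, perhaps thirty, and only about two-thirds of the genome. The finished branch cannot reassure me, because reads that suit miniasm can still fail in Canu. Leftover errors might trip Canu's stricter filters, but that is unproven, so I won't start by loosening them.

I also shouldn't assume correction helped miniasm, since it sometimes breaks up those assemblies too. I'll add a branch that assembles raw reads with miniasm and then polishes away the errors they leave.

A quick trial on a tiny or simulated genome is tempting, but it could mask the problem or pick the wrong winner. With so little evidence from real data, I need all three branches run on these reads. I'll tabulate NGA50, misassemblies and base accuracy, and set total length and sequence in contigs above 50 kb against the expected genome size before choosing.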